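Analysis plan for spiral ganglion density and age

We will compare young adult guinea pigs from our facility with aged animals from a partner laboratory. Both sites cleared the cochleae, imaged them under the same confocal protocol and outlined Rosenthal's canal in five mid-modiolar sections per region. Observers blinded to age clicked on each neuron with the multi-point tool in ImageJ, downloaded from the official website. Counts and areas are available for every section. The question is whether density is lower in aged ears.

The counts will enter the analysis unscaled. Pooling ImageJ counts needs special care when neurons were detected automatically with ITCN, because the official website's version of that plug-in reportedly runs at threshold 0.0 and exceeds manual counts by more than half. Here a person marked every neuron, so no detection threshold was involved and the 0.63 conversion has no place.

We will calculate each section's density as 10,000 × count / area in µm². Sections will be averaged within regions and then within animals, with the animal as the unit of analysis. Observers from both sites will count a shared, coded subset covering every turn to check that they identify neurons alike.

The age groups will be compared with Welch's t-test, and we will present the mean difference with its 95% confidence interval. Values for individual turns will be secondary outcomes. The report will state that counting was manual, that no correction was used and that each age group came from a different facility.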